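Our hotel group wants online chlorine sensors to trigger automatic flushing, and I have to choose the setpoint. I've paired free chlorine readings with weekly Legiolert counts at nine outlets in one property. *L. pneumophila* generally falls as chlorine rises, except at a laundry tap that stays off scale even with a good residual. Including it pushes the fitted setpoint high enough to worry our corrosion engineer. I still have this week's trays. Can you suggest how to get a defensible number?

Your setpoint depends heavily on one tap, and the trays alone cannot tell you what lives there. A different bacterium can give the same color or turbidity, and if it has colonized that fitting, it will look like chlorine-tolerant *Legionella* every week. Diluting the sample or running more controls won't identify it. Dropping the tap as an outlier is also unsafe, because it may be a real reservoir.

1. Above all, save the trays from all nine outlets. In a BSL-2 lab, sample a random set of large and small positive wells from each for PCR specific to *L. pneumophila*. True positives at eight outlets would not vouch for the ninth.
2. Decide how much certainty you need. With n tested and all confirmed, you have 95% one-sided confidence that the true fraction is at least 0.05^(1/n). That is 74% with ten wells and 86% with twenty.
3. Accept the MPN, stating n, for trays that pass completely. For the rest, either test all remaining positives and derive the MPN from confirmed wells of each size, or list them as unquantifiable. Prorating fails because MPN is not proportional to well count, and an off-scale value is only a floor.
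4. Subculture wells that fail PCR onto BCYE agar and test the colonies again. Use 16S rRNA gene sequencing to name any organism that keeps appearing.
5. Mark past weeks as presumptive and collect new paired measurements, confirming each tray. Take roughly a liter per outlet so that you can concentrate the spare water for BCYE plates and qPCR.
6. Review the three measurements outlet by outlet. Suspect interference if trays saturate while plates are negative and qPCR is intermittent. Positive qPCR with negative culture may simply mean dead or nonculturable cells.
7. Refit the chlorine relationship using confirmed concentrations only.

Maintain your current control measures until then. Even if the laundry wells prove mostly false, that alone will not show that your residual is adequate.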